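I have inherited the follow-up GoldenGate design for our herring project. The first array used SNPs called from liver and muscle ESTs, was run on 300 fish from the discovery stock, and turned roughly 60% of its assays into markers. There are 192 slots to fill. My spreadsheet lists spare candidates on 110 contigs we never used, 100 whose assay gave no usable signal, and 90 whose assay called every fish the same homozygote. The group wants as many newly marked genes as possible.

Those 90 look attractive because the chemistry worked, but what did it tell me? It showed that a predicted variant was absent from 300 fish. If bad reads or a rare haplotype produced that prediction, they may have produced the spare candidate too. The 100 dead assays say little about their alignments, since an intron or a variant under an oligo could explain them.

I will therefore choose all 192 from the 210 unused and failed contigs, ranked together, with new oligos clear of the failed positions. I will favour minor alleles seen in more than two reads, preferably from different fish, accepting some bias towards common variants.

My provisional forecast is 192 × 0.6, or about 115 markers. A slot given to a monomorphic contig would return only about two-thirds as much, near 0.4 markers, so those 90 stay in reserve whatever their scores.

That discount rests on thin evidence, and dense polymorphism could make failures recur. I will tabulate success and polymorphism separately by contig history when the calls arrive.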